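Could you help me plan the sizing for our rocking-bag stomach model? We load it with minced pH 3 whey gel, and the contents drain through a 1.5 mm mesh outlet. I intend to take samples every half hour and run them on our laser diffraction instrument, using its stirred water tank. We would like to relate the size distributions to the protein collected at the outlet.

Laser diffraction normally dilutes and stirs the sample, which can break up the very clumps your outlet retains. This sticky gel may stay clumped under gentle rocking, so the readings would overpredict drainage.

At each time, gently empty a spare bag into a dish and photograph it immediately, undiluted. Count whatever moves together on tilting as one object. Calculate d = 2√(area/π) and compare the area share above 1.5 mm with outlet protein. Afterwards, disperse and rephotograph it to reveal the fragments. This approach is unvalidated, so pilot it first.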